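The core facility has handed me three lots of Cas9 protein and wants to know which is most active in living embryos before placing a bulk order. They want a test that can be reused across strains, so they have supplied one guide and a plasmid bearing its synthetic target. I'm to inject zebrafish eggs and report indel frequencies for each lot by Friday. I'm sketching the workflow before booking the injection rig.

The obvious move is to digest entire embryos and sequence the amplicon. But I would also be reading cytoplasmic plasmid, which probably never gets edited, and all three lots could look dead. A tube digest wouldn't reliably predict embryo editing either.

So my effort goes into recovering nuclei. Each egg gets 10 pg of plasmid in the cell and, from another needle, 3 fmol of Cas9 complex in the yolk, twice what a genomic assay takes. After 24 hours, I'll dechorionate, rinse and homogenize 20 embryos per lot in cold isotonic buffer. An 8-minute spin at 10,000 × g gives a crude pellet. That gets two passes through sucrose, each with 200 µL of suspension above 200 µL of 1 M sucrose in PBS, for 8 minutes at 5,000 × g and 4°C. I'll extract the cleaned nuclei and score backbone-primed amplicons with TIDE.

This approach is only lightly tested, and comparing lots is my own extension. I'll confirm that the pellet shows more editing than the supernatant, and reduce the dose if every lot saturates.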